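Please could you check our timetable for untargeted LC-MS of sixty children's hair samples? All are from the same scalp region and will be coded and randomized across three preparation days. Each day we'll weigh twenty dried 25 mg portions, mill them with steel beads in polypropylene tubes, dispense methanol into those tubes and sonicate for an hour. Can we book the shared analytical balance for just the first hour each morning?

Splitting the work over days might suggest batch confounding, but your randomization guards against that.

Your timetable needs only one weighing because grinding and extraction share a container. Whenever hard media scrape plastic and organic solvent follows, some of the container's constituents enter the extract. Here the beads will scratch the polypropylene, even if it's top grade, and methanol will extract contaminants on all three days. They raise the background and can suppress hair metabolites, so you could miss real differences between children, however carefully you filter.

Book a second balance session between milling and extraction, and use the first to tare twenty clean tubes, plus those for blanks. After milling, tip each dry powder into its clean tube without beads, scraping or rinsing, and weigh it before adding 1 mL of methanol. Allow time for mock transfers of the milled blanks. Divide each sample's intensities by its transferred mass, since this second weighing is what corrects for the powder left behind.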